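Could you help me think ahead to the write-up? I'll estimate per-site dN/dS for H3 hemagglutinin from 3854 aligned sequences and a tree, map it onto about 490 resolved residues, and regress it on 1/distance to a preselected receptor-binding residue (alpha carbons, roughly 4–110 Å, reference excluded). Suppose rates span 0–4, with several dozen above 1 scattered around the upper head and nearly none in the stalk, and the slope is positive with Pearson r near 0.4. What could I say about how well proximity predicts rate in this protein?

Pearson r responds most to sites that are extreme on both axes, and taking reciprocals makes the closest residues extreme: 4 Å becomes 0.25, while everything beyond 20 Å lies below 0.05. A few fast neighbours could therefore inflate it. If they created the whole relationship, though, you would see a small hot cluster beside the reference and similar rates everywhere else. You instead have several dozen fast sites across the upper head and almost none in the stalk. Removing the nearest handful might shift r in either direction, but should leave it positive. A refit without them and a Spearman coefficient would document that.

Distance also carries information about exposure and antibody targeting, because the receptor pocket sits among antigenic loops. That overlap could explain much of the trend, so it limits claims about cause, but it does not undo the association. Meanwhile, conserved receptor contacts and buried head residues will be close yet slow, accounting for some of the scatter.

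You can say that proximity is a real but modest predictor: sites nearer the receptor-binding region tend to evolve faster, and inverse distance accounts for about 16% of the variance in estimated dN/dS (r about 0.4). The remaining 84% reflects other influences and estimation noise, with residual scatter still about 92% of the original standard deviation. Proximity therefore identifies the region where fast sites concentrate, but predicts any individual residue's rate poorly. Show the scatterplot beside the coloured structure so that readers can see both points.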